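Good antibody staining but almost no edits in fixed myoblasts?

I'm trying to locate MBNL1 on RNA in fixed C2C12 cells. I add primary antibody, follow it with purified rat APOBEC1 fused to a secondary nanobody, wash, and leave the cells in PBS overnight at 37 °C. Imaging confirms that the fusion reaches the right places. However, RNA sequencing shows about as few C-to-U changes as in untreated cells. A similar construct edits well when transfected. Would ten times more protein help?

Change the overnight buffer first. PBS contains roughly 140 mM NaCl, and the purified fusion can lose Sanger-detectable activity by 75 mM. Extra protein is unlikely to rescue it, and success after transfection does not show that purified enzyme tolerates salt.

Begin with a tube test. Prepare 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, with about 20 mM final NaCl. Work out each ingredient's contribution as its salt concentration × volume added / total volume. Use concentrated protein, because a 300 mM NaCl stock diluted fourfold already gives 75 mM.

Add 1.2 µM fusion to 0.1 µM of an RNA about 300 nucleotides long and hold it at 37 °C for 16 hours. Don't use the bench, as 25 °C can also give a blank. Set up 20, 50, 75 and 150 mM NaCl alongside a no-enzyme control. That series matters because the evidence is narrow and other groups have had mixed results.

Sanger sequence the RT-PCR products and take T/(C+T) from the sense-strand peaks, especially at unpaired cytosines preceded by A or U. Around 25% is good, and less than 5–10% is indistinguishable from noise. If you see nothing, recheck salt and temperature before troubleshooting protein or primers.

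In your myoblasts, exploit the inhibition as a reversible switch. Do the fusion binding and washes in PBS on ice, so that it edits little before reaching MBNL1. Rinse twice with cold low-salt buffer, then leave the cells in that buffer overnight at 37 °C. Try several doses around 1 µg/mL, since specificity falls on either side of the optimum.

You will still get considerable background. Retain clusters present in three replicates, remove those seen with buffer alone, and check that known MBNL1 motifs are enriched over a control without primary antibody.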